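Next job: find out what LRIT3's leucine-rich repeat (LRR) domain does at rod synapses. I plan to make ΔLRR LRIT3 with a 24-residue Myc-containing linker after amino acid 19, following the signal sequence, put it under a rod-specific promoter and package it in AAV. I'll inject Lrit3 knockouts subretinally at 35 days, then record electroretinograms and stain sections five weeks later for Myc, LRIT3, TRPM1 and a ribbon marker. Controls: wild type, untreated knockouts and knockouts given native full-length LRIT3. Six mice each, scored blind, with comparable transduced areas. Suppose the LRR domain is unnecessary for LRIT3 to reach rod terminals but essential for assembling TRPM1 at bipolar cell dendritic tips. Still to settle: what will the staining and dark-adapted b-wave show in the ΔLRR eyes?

LRIT3 made in rods acts across the synapse to organise TRPM1 at rod bipolar cell dendritic tips. Without that channel, rods still respond to light and produce an a-wave, but the bipolar cells cannot generate a b-wave.

The deletion construct has a Myc linker that the full-length control lacks. Could this change the outcome? It would have to stop the protein from being made or delivered. The signal sequence is retained, and a short linker just after it is a standard, usually well-tolerated placement. Myc staining beside the ribbon marker will also show delivery directly, so there is no good reason to alter the prediction.

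Five weeks is enough for AAV expression. Full-length LRIT3 should restore TRPM1 puncta in the transduced area and give a partial b-wave, smaller than wild type because only some rods are treated. Comparable transduced areas make that a fair benchmark.

In ΔLRR eyes, expect Myc puncta in the outer plexiform layer, closely apposed to the ribbons of transduced rods. LRIT3 staining should coincide with them, provided the antibody recognises a retained region. TRPM1 will remain absent from the dendritic tips facing those terminals, although it can still be seen in bipolar cell bodies. The dark-adapted electroretinogram will resemble that of untreated knockouts, with a preserved a-wave and no rescue of the b-wave.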